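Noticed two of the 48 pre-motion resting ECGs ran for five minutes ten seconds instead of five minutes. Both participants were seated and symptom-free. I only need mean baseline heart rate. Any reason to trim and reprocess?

No, keep them as they are. An extra ten seconds of seated, symptom-free rest will make a negligible difference to mean heart rate. Even if the rate differed by 5 beats per minute during those seconds, the mean would move by less than 0.2. As long as it comes from the beat intervals or the actual recording duration, you can carry on with the analysis.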